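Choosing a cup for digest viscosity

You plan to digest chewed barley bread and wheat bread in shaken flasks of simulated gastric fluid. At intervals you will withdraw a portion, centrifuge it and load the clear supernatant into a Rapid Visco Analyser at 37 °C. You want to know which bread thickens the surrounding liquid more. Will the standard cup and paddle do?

Yes. Mixing becomes a problem when a chewed cereal mass is digested in the analyser itself. There, as has been reported in passing, the paddle drags the mass around the smooth cup, and thin baffles on the wall are a workable fix.

Your digestion takes place in flasks, and the centrifuge removes the solids before measurement. The cup receives only liquid, with no lump to ride on the paddle. Use the unmodified cup, keep volume, speed and temperature the same throughout, and compare the breads by their supernatant viscosities.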